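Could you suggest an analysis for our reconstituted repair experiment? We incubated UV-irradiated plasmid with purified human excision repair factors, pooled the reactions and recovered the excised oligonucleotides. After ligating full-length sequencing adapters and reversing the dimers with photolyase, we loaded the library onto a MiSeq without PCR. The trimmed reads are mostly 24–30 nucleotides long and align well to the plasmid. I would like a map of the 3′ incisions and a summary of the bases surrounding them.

You can use the read ends directly. They become misleading when library PCR primes inside fragments lacking a 3′ adapter, after which trimming removes genuine, adapter-like insert bases. Your library had no PCR, and its molecules needed ligated adapters to form clusters, so there is no reason to discard reads with adapter-like flanks.

Assign each incision to the bond after the read's last base, respecting strand, and total the counts by position. Then compare the flanking bases with plasmid sites at similar distances from dipyrimidines, since lesion placement itself shapes the local composition.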